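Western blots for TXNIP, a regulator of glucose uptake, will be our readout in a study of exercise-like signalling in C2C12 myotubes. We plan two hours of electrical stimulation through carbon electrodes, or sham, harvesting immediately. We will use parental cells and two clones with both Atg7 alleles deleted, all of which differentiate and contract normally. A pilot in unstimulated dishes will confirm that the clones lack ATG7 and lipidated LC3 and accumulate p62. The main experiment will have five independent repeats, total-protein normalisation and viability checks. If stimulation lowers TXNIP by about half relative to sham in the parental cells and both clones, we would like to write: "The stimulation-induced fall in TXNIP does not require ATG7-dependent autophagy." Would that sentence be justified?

The sentence claims that the fall can happen without ATG7-dependent autophagy, so I need the pathway to be absent and the fall in the clones to be real.

The pilot uses unstimulated dishes. Could stimulation switch on residual activity that it misses? That would worry me with a knockdown or an inhibitor, but both alleles are deleted, and two hours of pulses cannot restore the gene. Absent ATG7 and lipidated LC3, with accumulated p62, would confirm the functional loss. Other lysosomal routes could remain, but the sentence doesn't exclude them.

Next I wonder whether the clones get an equivalent stimulus. They differentiate and contract normally, so I have no weaker response to explain away. A clonal quirk would have to produce the same result twice. They might have adapted by using another route, but the fall would still be occurring without ATG7, which is all that is claimed.

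Does the blot report equally well in each line? The knockouts may start with more TXNIP, but each is compared with its own sham, and saturating a stronger band would tend to hide a fall. Any constant extraction loss cancels in that ratio too. For p62 aggregates to fake the result, they would have to trap TXNIP only on stimulation, and by just the amount that parental cells lose, in both clones. That is too contrived to undermine matching responses. Viability checks and total-protein normalisation address cell loss and loading.

Carbon electrodes can alter the medium, and contraction consumes glucose, either of which might influence TXNIP. That would matter if I were attributing the fall specifically to contraction, but the wording says "stimulation-induced". Likewise, TXNIP is short-lived, so reduced synthesis could halve it in two hours, and the sentence makes no claim about faster degradation.

Finally, I don't need to prove that the falls are identical. That would matter for saying autophagy contributes nothing, whereas a clear halving in both clones across five independent repeats is enough to show that it is dispensable.

If the pilot and results come out as described, the sentence is justified for these myotubes under this protocol. I would run the experiment as planned and keep the wording.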